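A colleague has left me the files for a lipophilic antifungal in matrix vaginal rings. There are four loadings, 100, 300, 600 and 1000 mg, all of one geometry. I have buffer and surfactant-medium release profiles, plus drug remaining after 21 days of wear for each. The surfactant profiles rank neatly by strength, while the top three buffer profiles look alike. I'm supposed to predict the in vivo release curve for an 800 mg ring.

A worn ring releases into only about 0.5–0.75 mL of fluid, which a poorly soluble drug may saturate even as tissue absorbs it. Beyond some loading, delivery would flatten while my surfactant curves kept climbing. Scaling from those curves would overshoot, and the matching buffer profiles make me suspicious.

I'll start by subtracting residual drug from loading. Similar losses from the upper three rings, well below sink release, would support a ceiling.

Next I'll fit each sink profile to P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), with burst P0, fast pool A and B = loading − P0 − A. Leaving the amounts alone, I'll divide α and β by (1 + γ) and match mean loss at day 21. Each loading needs its own γ, since a common value would preserve the sink test's spread. Then I can interpolate γ and the sink parameters to 800 mg.

This approach rests on one product, with saturation only inferred, so I'll first withhold 600 mg and see how well I predict it.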